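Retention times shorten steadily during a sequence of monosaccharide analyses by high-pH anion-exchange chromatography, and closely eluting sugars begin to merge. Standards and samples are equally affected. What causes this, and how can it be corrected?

The usual cause is carbonate accumulating on the column. Hydroxide absorbs carbon dioxide, and the dilute eluent used for monosaccharides cannot displace the resulting carbonate, so capacity falls with each run.

Wash with 200 mM NaOH for 30 to 60 minutes, re-equilibrate and inject a standard. If retention returns, add a 10 minute wash to every run, followed by at least 15 minutes at starting conditions. Keep that timing identical between injections. Make fresh eluent from 50% NaOH solution and degassed ultrapure water, and keep it under helium or nitrogen. Avoid pellets, and pipette from the middle of the unshaken stock, because carbonate settles out. With an eluent generator, check the trap column and wash at its highest permitted concentration.

If hydroxide only partly restores retention, suspect strongly bound sample components, such as sulfate from acid hydrolysis. Clean with 1 M sodium acetate in 100 mM NaOH, if the column manual allows, follow with a thorough hydroxide wash, and dilute or clean up the samples. Fouling affects standards too, so distinguish the causes by running only standards after cleaning. Continued drift implicates the eluent, while drift that starts with samples implicates the matrix.

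If retention stays short, replace the guard before considering a new analytical column. Rerun samples with merged peaks, bracketing every eight to ten injections with standards.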